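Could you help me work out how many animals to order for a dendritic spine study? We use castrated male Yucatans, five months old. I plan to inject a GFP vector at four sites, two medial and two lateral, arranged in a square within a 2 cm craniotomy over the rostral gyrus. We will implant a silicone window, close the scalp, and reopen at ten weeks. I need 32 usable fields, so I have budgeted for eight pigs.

Dividing 32 by four counts fields you may be unable to see. Over ten weeks, skull remodeling is likely to put the lateral cortex under bone, so your square could leave about half the sites hidden.

Change the layout before ordering. Place the injections in the medial half, spaced from front to back, with room for the objective and away from the sagittal sinus and its veins. If the targets are fixed, move the craniotomy so that they lie medially within it. Photograph the vessels around every site.

Then calculate pigs as 32 divided by the product of medial sites per pig and the fraction you expect to be usable. If only three sites fit, you need eleven pigs even before ordinary losses.

At reopening, image the most medial sites first. Follow the vessels of any missing site to the rim, extend the hole laterally, and resecure the window before judging expression.

The evidence is qualitative and gives no safe margin. Measure site-to-rim distances at both operations in your first pigs, then revise the order.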